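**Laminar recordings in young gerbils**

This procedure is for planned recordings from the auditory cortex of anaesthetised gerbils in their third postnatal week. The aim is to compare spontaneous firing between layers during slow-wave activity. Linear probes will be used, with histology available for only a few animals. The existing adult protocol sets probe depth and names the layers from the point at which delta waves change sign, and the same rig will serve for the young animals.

1. **Match the sign change to anatomy in two or three young gerbils before using it to name layers.** In rat hindlimb cortex under urethane, it lies in layers II–III in adults and IV–V at two weeks. Gerbil auditory cortex might behave like either, or neither.
2. **Use the age, area and anaesthetic state planned for the main series.** A calibration may not survive a change in any of them.
3. **Span the cortex with a dye-coated probe, referenced to the neck.** A short array can miss a deep reversal, and a nearby reference can shift the apparent one.
4. **Measure from the pia to where the dominant delta waves invert.** Do not estimate this by shrinking the adult depth. In young rats, that enlarges an error already around 350–500 µm.
5. **Identify that layer in sections, correcting for shrinkage.** Depth alone does not establish a layer.
6. **Set the remaining probes from these profiles.** If the inversion is too faint to locate, use measured depth and the histological boundaries to assign layers.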